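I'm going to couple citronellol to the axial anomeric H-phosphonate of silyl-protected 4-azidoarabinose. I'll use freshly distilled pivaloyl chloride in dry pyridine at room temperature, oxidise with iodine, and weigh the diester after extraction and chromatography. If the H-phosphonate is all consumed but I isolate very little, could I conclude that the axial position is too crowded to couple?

Spoiled activator would be the usual objection, but yours will be freshly distilled. What your inference leaves out is that you'll have tried only one medium. When something is present in great excess in every run, its side effects look like properties of the thing being studied. Neurons given gluconate for chloride seem unable to acidify their vesicles fully, yet they manage it slowly with less pH buffer, probably because trapped buffer was setting the endpoint.

Your unvaried ingredient is pyridine, which can displace the activated phosphorus group from this sugar to give an N-glycosyl pyridinium salt. That too consumes starting material and leaves little diester, so you couldn't infer crowding, and might abandon a usable anomer.

Test it in 2,6-lutidine, where the flanking methyls impede displacement. Use 4–5 equivalents of citronellol and 2.5–4.5 of pivaloyl chloride, and watch by ³¹P NMR for about a day before judging. Make up the iodine in 50:1 lutidine/water as well. Judge the outcome against about 40% for simple primary alcohols, or 25–45% for terpenols like yours.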